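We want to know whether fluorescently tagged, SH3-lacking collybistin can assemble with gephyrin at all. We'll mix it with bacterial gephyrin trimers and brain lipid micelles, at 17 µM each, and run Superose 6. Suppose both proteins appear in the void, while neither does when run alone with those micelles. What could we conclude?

You are using one isolated form of a protein, and reduced systems tend to understate binding by omitting helpful contacts. Some antibody fragments miss their receptor on cells until a drug is added, possibly because they touch both.

Here the omitted helpers are gephyrin's higher oligomers. Even without SH3, collybistin needs either those or brain lipids to form a complex that survives the column, and yields most with both. Your trimers with lipid may therefore give less than the maximum.

But that error only hides complex, and you are supposing a positive answer to a yes-or-no question. A larger void peak would give the same answer. Conclude that the tagged protein can assemble with gephyrin under these conditions, report the pool and lipid used, and carry on without repeating it on another pool.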